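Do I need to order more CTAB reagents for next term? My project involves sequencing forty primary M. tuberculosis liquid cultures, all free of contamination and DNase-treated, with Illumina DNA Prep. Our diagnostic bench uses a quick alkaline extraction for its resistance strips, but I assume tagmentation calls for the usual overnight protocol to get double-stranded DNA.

If that extraction is GenoLyse, it works with your library kit after ethanol precipitation and bead clean-up. On limited evidence, it maps about as well as CTAB. How much it denatures DNA isn't established, so don't reject it on that ground. Don't substitute Xpert buffer, whose extracts fail library preparation despite high yields.

Order enough CTAB to run both methods on a few cultures, one of them low-yield. A 615 bp pncA PCR flags the Xpert failure but can't promise good reads, so sequence the positives. Change over if mapping and depth per read are comparable or better.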